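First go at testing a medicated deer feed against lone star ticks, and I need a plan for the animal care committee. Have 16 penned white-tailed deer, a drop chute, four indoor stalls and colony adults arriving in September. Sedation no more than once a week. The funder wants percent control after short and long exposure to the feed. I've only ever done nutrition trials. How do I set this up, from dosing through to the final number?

I'd randomize six deer to plain feed and five each to short and long exposure (say two and five days). Run four cohorts through the stalls, each including every group. Acclimate for a week, feed individually, weigh refusals and stagger starts so dosing ends together.

Then sedate once, draw plasma and secure 20 tick pairs in capsules on the clipped neck. Check deer daily, collect ticks unsedated in the chute, and remove capsules under sedation on day 14.

Percent control is 100 × (1 - treated mean/control mean), using engorged females recovered per deer, since attachment counts may include dead ticks. Get confidence intervals from a beta-binomial model including cohort. Report each deer's count and plasma level too, as one poor eater could produce every survivor.

Agree on dose, sedation, humane endpoints, tick containment and food-chain exclusion with your veterinarian. Trial empty capsules before September, since deer rub them off, and stagger tick shipments.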